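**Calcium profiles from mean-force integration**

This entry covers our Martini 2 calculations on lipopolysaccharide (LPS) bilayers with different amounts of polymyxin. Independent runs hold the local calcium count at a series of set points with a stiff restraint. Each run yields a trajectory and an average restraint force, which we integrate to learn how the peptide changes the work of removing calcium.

The customary procedure is to integrate once the forces settle. However, a frozen patch also gives a steady force. Calcium removal can immobilize the headgroups and their water, and peptide moves this transition toward milder depletion, potentially inverting the comparison. Steps 2 to 4 matter most.

1. Convert set points to ξ = N/(πr²), with N the smoothly switched calcium count in a cylinder spanning the bilayer. A radius near 1.2 nm accommodates a small peptide cluster. Record phosphates too, because they tend to leave with calcium.

2. Produce separate time-averaged lateral density maps of calcium, LPS core and headgroup water for every run. Keep durations equal, because shorter averages look sharper. Distinct water spots are the best warning, as even mobile LPS moves slowly.

3. Calculate RMSF = √⟨|x − ⟨x⟩|²⟩ from each lipid A phosphate's position x over that interval. Plot the mean against ξ for each loading to quantify the lost motion.

4. Mark the onset where maps sharpen and RMSF falls relative to an unbiased bilayer without peptide. Restrained runs make poor references because they can freeze even without peptide. Compare early and late blocks to establish when motion stops.

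5. Now integrate, labelling frozen stretches. Fit F = k(ξ − ξ₀)² + c near each minimum. The preferred density is ξ₀, and lower k means easier removal.

6. Draw conclusions about displacement only where every loading is mobile, so that like states are compared. If no shared range remains, or k rises in step with freezing, state that the two cannot be disentangled.

7. Apply the same diagnostics to atomistic runs with and without peptide, because the direction of the effect needs independent support.

The evidence behind this procedure is narrow, and step 6 is a safeguard rather than a proven correction. Polymyxins also order real LPS, so freezing is only a suspected artifact. Assess other force fields, including Martini 3, separately.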